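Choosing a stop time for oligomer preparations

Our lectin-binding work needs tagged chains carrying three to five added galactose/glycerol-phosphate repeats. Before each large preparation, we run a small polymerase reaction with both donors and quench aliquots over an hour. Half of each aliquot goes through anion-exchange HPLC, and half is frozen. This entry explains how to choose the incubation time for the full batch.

These traces arise from opposing shifts: galactose moves short acceptors earlier, while glycerol-phosphate moves them later.

1. Do not wait for later peaks. Five added repeats can barely change retention, so you risk overshooting.
2. Check that known short products separate from acceptor on 25% polyacrylamide, because single-repeat resolution is not guaranteed.
3. Run the frozen aliquots beside those standards, because tag and charge affect mobility.
4. Image fluorescence before Alcian blue and silver staining, which may miss short chains.
5. Choose the time whose bands best match your target standards.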